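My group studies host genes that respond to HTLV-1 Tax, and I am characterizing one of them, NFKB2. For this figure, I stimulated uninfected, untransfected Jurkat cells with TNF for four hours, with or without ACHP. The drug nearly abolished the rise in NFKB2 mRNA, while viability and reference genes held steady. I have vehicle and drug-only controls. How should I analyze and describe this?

Use the ordinary inhibitor comparison. Extra controls matter when Tax drives induction in T cells, because NF-κB blockade can deplete Tax protein itself. Labs disagree about that effect, so blot for Tax when you run such experiments. Your stimulus here is TNF, and these cells have no Tax to lose.

Normalize NFKB2 to your reference genes, calculate TNF induction over the matching vehicle or drug-only control, and compare biological replicates. Describe the response as sensitive to IKK2 inhibition, consistent with a requirement for NF-κB.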